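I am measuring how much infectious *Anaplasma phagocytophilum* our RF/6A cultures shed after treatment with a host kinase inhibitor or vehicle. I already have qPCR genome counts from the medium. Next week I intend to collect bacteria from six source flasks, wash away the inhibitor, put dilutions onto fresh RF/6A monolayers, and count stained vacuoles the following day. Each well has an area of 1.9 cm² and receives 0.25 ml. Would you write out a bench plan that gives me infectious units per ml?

The step that matters most is adding chloramphenicol to the titration plate at 16 h. Vacuoles do not fuse, so each records one infectious unit until exocytosis starts at about 18 h. After that, primary vacuoles disappear and secondary ones form, leaving next-day counts as much as severalfold too low. The drug stops the bacterial protein synthesis that exocytosis requires.

1. Keep chloramphenicol out of the six source flasks, where it would suppress the shedding you want to measure.
2. Plate each sample immediately. Free bacteria lose about half their infectivity in an hour at 37°C. Their genomes persist, which is why qPCR cannot answer your question.
3. Add duplicate twofold dilutions to confluent cells and call this time zero. Centrifuge at 1,000 × g for 3 min, then incubate for 1 h.
4. Wash twice with warm buffer, add antibiotic-free medium, and incubate at 37°C with 5% CO₂.
5. **At 16 h, bring every titration well to 105 µM chloramphenicol (34 µg/ml), and do not remove it before fixing.**
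6. At 24 h, fix for 10 min in ice-cold methanol. Fixing at 26 h is also acceptable.
7. Stain with DAPI and anti-P44. Count double-positive vacuoles in four fields per dilution, using wells with fewer than 50 per 40× field.
8. Calculate infectious units/ml as mean count × (1.9 ÷ field area in cm²) × fold dilution ÷ 0.25. Account for any volume change when you washed out the inhibitor.

Before comparing treatments, verify that counts halve along each series. Also fix parallel wells in paraformaldehyde and stain for vimentin, which outlines vacuoles, and the late marker APH_0032. You want full, perinuclear vacuoles lacking that marker. Empty, marker-positive vacuoles at the cell surface, or groups of single-bacterium vacuoles, suggest the drug was late or ineffective. In that case, repeat the titration, since no fixed multiplier will repair it.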